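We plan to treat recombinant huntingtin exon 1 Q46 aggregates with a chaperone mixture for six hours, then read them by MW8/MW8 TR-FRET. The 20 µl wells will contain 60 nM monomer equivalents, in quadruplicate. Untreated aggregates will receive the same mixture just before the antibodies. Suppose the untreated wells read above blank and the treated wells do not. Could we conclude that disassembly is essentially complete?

Optical interference from the mixture is the obvious concern, but both sets of wells contain it, so that would not explain the difference.

Look instead at how far the signal has room to fall. Whenever a loss is measured from just above a detection limit, partial and total loss look alike. That limit can be surprisingly high in unwashed proximity assays, probably because two antibodies must bind close together and their signal competes with background from free label.

Your starting concentration is only about one and a half times the expected limit. Removing 40% of the aggregate would leave 36 nM, which could already be indistinguishable from blank. You might therefore report complete disassembly with more than half of the material intact. The result would support some loss of MW8 signal, but could not tell you its extent.

MW8/MW8 TR-FRET detects these aggregates only above roughly 40 nM, over about two log units. The pair's picomolar sensitivity belongs to washed electrochemiluminescence. Start around 500 nM final, with 3.3 ng MW8-terbium and 33 ng MW8-d2 per 20 µl well, and scale the chaperones to keep their ratio to substrate. A quarter remaining would then be 125 nM, which should be measurable. Confirm this with a twofold titration from a few micromolar to about 20 nM. If your claim requires measuring the last few percent, read those samples by electrochemiluminescence, diluted below about 1 nM total protein so that unaggregated material does not register.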